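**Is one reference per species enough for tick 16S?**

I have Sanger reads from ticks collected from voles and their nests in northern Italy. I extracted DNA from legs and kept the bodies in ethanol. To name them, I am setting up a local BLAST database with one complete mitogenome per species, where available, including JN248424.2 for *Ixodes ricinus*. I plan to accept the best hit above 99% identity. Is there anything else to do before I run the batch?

**Best answer:** Yes, verify the references. JN248424.2 is labelled *I. ricinus*, but its 16S region matches *I. acuminatus*. Your database could call that rodent tick *I. ricinus* at 100% identity while leaving real *I. ricinus* unassigned. No cutoff rejects a perfect match, and without a correctly labelled *I. acuminatus* entry, no rival hit would alert you.

Work through these steps, giving the third the most care.

1. Write down every tick plausible on voles in your area, with synonyms, and mark which lack 16S or COI references.
2. Collect several independent sequences for each, favouring vouchers identified by morphology. Fill gaps by sequencing your own vouchers.
3. Trim everything, mitogenomes included, to your exact amplicon. Align references with queries and build a bootstrapped maximum-likelihood tree per marker. Each reference should sit among independently identified members of its species.
4. Set aside, pending verification, any that join another species or lie far from their own. For verified records, calculate distance as differing sites divided by compared sites. Put your cutoff in the gap between within-species and between-species distances.
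5. Compare each tick with the other records sharing its best hit's name. One perfect match among otherwise distant records makes that reference suspect.
6. Examine the bodies and sequence COI. Although also mitochondrial, COI relies on different reference records. Watch for *I. redikorzevi*, a proposed synonym of *I. acuminatus*.
7. Name the species when the evidence agrees. Otherwise, keep the voucher under a provisional name. If host or morphology conflicts with a hit, investigate both the reference and contamination.
8. Test the database with known specimens that you left out of it.

This one record does not tell us how frequent such errors are, or whether misidentification or assembly caused it. An outlier can also be a real lineage, and hybrids or species sharing mitochondria need nuclear markers.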